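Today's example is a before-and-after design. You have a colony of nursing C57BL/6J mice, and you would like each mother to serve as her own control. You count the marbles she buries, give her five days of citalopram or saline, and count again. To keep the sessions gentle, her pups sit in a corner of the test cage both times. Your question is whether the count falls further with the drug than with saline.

Now ask how far it can fall. With her pups beside her, a mother starts at about one marble out of 20, and some start at zero. Pairing removes variation between animals, but it cannot create room for a decrease. Testing in her home cage leaves you equally stuck.

So remove the pups for both sessions, and keep them warm in a room where she cannot hear them. Give her 30 minutes on 5 cm of sawdust, then 20 minutes with 20 marbles, and count those at least two-thirds covered. Match postpartum days and separation times across groups, compare the changes, and rule out sedation. What you are measuring is burying during separation.

Could you save mothers by working out the baseline and dose in virgins? You might throw away a dose that works. Repeated low-dose citalopram can take a separated mother nearly back to her pups-present score and leave a virgin unchanged. The evidence here is narrow, so first try untreated mothers with and without pups, and check that separated counts stay high on retesting.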